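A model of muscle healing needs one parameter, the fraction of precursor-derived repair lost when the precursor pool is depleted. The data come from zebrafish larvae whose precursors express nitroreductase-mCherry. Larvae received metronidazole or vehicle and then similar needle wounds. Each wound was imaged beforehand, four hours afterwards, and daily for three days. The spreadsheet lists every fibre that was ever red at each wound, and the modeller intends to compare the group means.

Red fibres arise from earlier labelling (P), new fusion (F), and probably uptake of dying cells' mCherry by injured fibres (U), which involves no fusion whatsoever. Uptake requires ablation plus injury, so vehicle wounds total P + F, whereas treated wounds total P + F + U. Thus U cannot cancel, and it hides part of the loss.

Track each fibre. Remove P, which was red before wounding, and U, which reddens within hours and fades. Estimate F from lasting label appearing from about one to two days, as timed in vehicle larvae. Using group means, the fraction lost is 1 − F(treated)/F(vehicle).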